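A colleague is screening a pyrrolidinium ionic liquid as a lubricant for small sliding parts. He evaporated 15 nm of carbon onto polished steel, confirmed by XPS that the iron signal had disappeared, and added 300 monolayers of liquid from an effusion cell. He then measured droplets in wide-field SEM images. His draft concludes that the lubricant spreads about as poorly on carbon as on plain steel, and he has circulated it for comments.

Inspect the coating as it is now, with the lubricant on it, before assigning these droplets to carbon. The vanished iron signal only shows coverage before dosing. An ionic liquid can undermine thin evaporated carbon, so the two samples might look alike because both present steel.

Zoom to 20,000–100,000× in the spaces between droplets, and compare them with undosed coated and plain coupons. Steel texture, curled or contracted carbon, and clusters of unusually fine droplets all warrant AFM. Steps of roughly 15 nm would point to lost coating. Returning iron peaks would agree, though lubricant could conceal them.

On ITO, 20 nm of carbon can give way by some 100–200 monolayers of imidazolium liquid. That guidance is qualitative and may not transfer to this liquid or to steel. He should find his own limit with a series from 25 to 300 monolayers, then compare against separate steel coupons at a dose below any damage, excluding coating edges.

Until then, the conclusion should wait. Any failure he finds should not be extended to graphite or strongly bonded carbon coatings.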